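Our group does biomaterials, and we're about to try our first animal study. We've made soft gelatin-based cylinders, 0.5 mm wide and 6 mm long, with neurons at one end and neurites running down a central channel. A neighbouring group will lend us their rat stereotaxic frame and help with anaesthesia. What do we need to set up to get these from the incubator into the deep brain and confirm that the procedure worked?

You need a thin-wall cannula with a bore just above 0.5 mm (roughly 21G, checked against swollen constructs) and a matching stylet clamped independently to the frame. Draw the construct in with medium, noting its orientation. Brain can enter an open tip and squash the construct, so slide on a thin polymer sheath, its end heat-sealed and slit to tear easily. Lower slowly, pull the sheath up to open it, then retract both over the stationary stylet. Pushing crumples soft cylinders.

Start ethical approval now, covering surgical training, asepsis, analgesia and aftercare. Human cells need immunosuppression or athymic rats. Borrow a drill and heat pad, choose atlas coordinates, and transport constructs in warm HEPES-buffered medium. Rehearse, including sheath opening, in 0.6% agarose at 37°C, since insufficiently crosslinked gelatin melts.

Pilot four to six rats with GFP-labelled neurons. Perfuse two immediately to check position, length and that neurites still span the channel, and the rest at one week, staining for GFP, neurofilament, Iba1 and GFAP. Cut 2 mm slabs parallel to the track for clearing, as thin sections can tear the graft.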